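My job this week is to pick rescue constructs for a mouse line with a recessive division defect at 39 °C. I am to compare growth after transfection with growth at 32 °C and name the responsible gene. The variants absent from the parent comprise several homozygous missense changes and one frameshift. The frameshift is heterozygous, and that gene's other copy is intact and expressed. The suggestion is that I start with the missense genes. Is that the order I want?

I don't want to dismiss a frameshift out of habit. A mammalian cell can be temperature-sensitive because a protein is missing entirely, as happens with DIAPH3 in FM3A cells. If this frameshift removed the only working copy of a division gene, I would order that cDNA with the others, even if the gene looked unnecessary at 37 °C.

Has the gene been lost, though? It has an intact second copy, and the cells express it. So it has not, and a single damaged copy is a poor fit for a recessive defect. There is no other truncation on my list. That leaves the homozygous substitutions, which fit the inheritance well.

I have no reason to spend time on antibodies or knockouts for the frameshifted gene. I'll set it aside and choose the missense genes with any role in cell division. Each wild-type cDNA will go into the mutant beside an empty-vector control at both temperatures, and I'll check expression before counting any failure. I'm ordering the missense candidates' cDNAs as suggested.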